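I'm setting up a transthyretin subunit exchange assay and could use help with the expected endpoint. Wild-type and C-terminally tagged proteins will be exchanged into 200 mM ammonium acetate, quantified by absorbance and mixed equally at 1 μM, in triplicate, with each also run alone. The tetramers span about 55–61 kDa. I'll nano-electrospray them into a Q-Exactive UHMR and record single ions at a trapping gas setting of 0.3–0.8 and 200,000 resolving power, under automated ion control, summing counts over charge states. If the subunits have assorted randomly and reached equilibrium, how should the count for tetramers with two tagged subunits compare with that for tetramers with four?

With equal subunit pools, random assortment gives tetramers with zero to four tags in the proportions 1:4:6:4:1. The three arrangements of two tags share a mass, so they fall in one peak. What matters is whether your measurement treats that species, at about 58 kDa, much differently from the four-tag species at about 61 kDa.

Low trapping gas pressure can alter collisional cooling and capture, which matters when comparing complexes of very different sizes. These two share a fold, differ by only about 5% in mass and lie close together in m/z, so their transmission should be similar. Low pressure also helps ions survive the long transient. I wouldn't expect it to distort this ratio appreciably.

Single-ion counting works most comfortably with large, highly charged particles whose signals stand well above noise. Transthyretin carries only around 15 charges, so some ions will be missed, and any extra charge from the tags favours detection. However, the size difference between your two species implies only roughly a third to half of a charge, and their charge distributions should overlap heavily. My rough estimate is a bias of 5–15% towards the four-tag species, depending on filtering. That would trim the ratio to between five and six, whereas reducing it to three would take a twofold detection advantage.

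The mixing ratio also matters, because the expected value is six times the square of the wild-type-to-tagged ratio. A 5% concentration error therefore shifts it by about 10%. Using each construct's own extinction coefficient, including any aromatic residues in the tag, should keep this modest, and your separate runs will show any large difference in charging.

You should expect about six times as many two-tag tetramers as four-tag tetramers, corresponding to about 37.5% and 6.25% of the tetramer counts. A ratio slightly below six would still be consistent with complete, random exchange.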